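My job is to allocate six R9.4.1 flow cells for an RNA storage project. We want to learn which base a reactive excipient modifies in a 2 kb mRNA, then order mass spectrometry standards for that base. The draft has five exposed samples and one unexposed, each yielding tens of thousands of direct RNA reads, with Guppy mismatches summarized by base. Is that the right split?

Depth would be most people's question, but that many reads of one transcript is ample. The split depends on the analysis, which currently blames whichever class of residue is misread most. With a sensor covering several residues at once, an error-prone class can take the blame for its neighbours, and replication just repeats the mistake.

U is that class here. A cytidine modification can push up mismatches mainly at U, probably by tipping borderline calls. I can only suspect the same of our adduct, but five agreeing samples might have us ordering uridine standards for cytidine damage.

I need a baseline for every position, so I'll use three exposed samples and three independent unexposed preparations. The spread among the latter will set the noise threshold and minimum coverage. I'll subtract site by site, rank, and seek a base enriched in the top 5% over both the bottom 5% and the whole mRNA. The order waits until that enrichment holds at other cutoffs and is absent between controls.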